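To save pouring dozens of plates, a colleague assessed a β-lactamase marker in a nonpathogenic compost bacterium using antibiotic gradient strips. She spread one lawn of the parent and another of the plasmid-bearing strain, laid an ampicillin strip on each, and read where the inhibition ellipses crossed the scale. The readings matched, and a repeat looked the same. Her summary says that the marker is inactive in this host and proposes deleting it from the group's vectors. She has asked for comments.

The readings support a narrower conclusion than the summary draws. A strip covers many concentrations, which makes it feel exhaustive, but all of them involve one drug on one solid medium. Repeating it says nothing further about carbenicillin or liquid culture, and a β-lactamase can be useful in either despite failing on ampicillin agar. I recommend postponing the deletion until this work is done.

1. Confirm that the gene is expressed from a strong promoter and that a proven second marker keeps the plasmid in the starter culture.
2. List the related drugs the enzyme should counter, with carbenicillin first. This is the main omission.
3. Give each drug, ampicillin included, its own dilution plates, with the two strains on separate halves. Use 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. Strips do not reliably resolve differences smaller than twofold, and a useful window can be that narrow.
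4. Bracket the window between the lowest concentration that clears the parent and the highest that the marked strain tolerates. If they fail at the same step, test finer steps below it.
5. Repeat in broth, which no strip reading can stand in for. Protection there could serve for maintaining cultures even if colony isolation needs another drug.
6. Spread newly transformed cells at a promising dose, next to cells treated without DNA, and verify the plasmid in the colonies. Crowded cells may survive where isolated ones cannot.
7. Rewrite the summary with a finding for every drug and medium. Today it should read "no advantage detected by ampicillin strip on agar; other conditions untested."

There is no guarantee that carbenicillin will help in this organism, and only these measurements can tell. If the gene fails throughout, she should try other genes against the same drugs before abandoning β-lactam selection.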